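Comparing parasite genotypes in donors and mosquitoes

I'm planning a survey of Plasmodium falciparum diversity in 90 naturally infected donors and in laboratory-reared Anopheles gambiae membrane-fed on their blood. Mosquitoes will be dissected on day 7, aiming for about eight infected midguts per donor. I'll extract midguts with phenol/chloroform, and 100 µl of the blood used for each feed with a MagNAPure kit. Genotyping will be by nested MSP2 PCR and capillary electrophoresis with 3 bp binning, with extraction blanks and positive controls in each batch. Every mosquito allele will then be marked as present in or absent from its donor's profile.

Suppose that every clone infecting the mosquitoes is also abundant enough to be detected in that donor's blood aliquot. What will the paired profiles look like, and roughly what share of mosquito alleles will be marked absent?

Laboratory-reared mosquitoes acquire their parasites only from the feed, and you assume that all those clones are detectable in the blood. Could the assay itself create mosquito-only alleles? Both sample types undergo the same PCR and sizing, and capillary precision is usually within about a base, comfortably inside a 3 bp bin. Stutter is recognisable, blanks monitor contamination, and new MSP2 lengths should rarely arise in one meiosis. These could cause only an occasional mismatch.

Each midgut profile will therefore match its donor's or be a subset of it, with different mosquitoes often carrying different subsets. The share of mosquito alleles marked absent will be close to zero.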